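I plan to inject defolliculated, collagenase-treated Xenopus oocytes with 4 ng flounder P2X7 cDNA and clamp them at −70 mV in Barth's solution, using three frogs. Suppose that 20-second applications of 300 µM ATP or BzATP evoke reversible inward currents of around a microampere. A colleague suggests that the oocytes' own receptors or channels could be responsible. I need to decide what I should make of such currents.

Your comparison is between the same oocyte before, during and after agonist, so a steady leak from injection or impalement largely cancels. What would not cancel is a native response to ATP, which is your colleague's point. However, the prominent purinergic responses of Xenopus oocytes arise mainly in the surrounding follicle cells, which you are removing. Defolliculated oocytes typically give little or no current to these agonists, roughly nanoamperes to tens of nanoamperes. Residual follicle cells or native receptors would have to produce far more than that, with both agonists and across three frogs, to explain a microampere. That is unlikely.

The agonist solution also differs slightly from the wash, since ATP binds divalent cations and can lower the pH. Removing divalents can open large native conductances, but 300 µM nucleotide leaves most of the roughly 1.5 mM calcium plus magnesium in ordinary Barth's solution free, and the buffer should limit any pH shift. Neither change should generate currents of this size in 20 seconds.

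Calcium entering through P2X7 can also activate the oocyte's own chloride channels, which give inward current at −70 mV. This could contribute appreciably to the amplitude and shape, and it would not be removed by subtracting a control oocyte's response. It would still depend on a working receptor, though, so it matters for detailed kinetics or permeability measurements without undermining the evidence for function.

I would take these currents as good evidence that your flounder P2X7 forms a functional channel activated by ATP and BzATP, with the cDNA delivered to the nucleus in a suitable expression vector as usual. Record water-injected oocytes from the same batches with the same solutions to answer your colleague directly. I expect them to be essentially flat on the microampere scale.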